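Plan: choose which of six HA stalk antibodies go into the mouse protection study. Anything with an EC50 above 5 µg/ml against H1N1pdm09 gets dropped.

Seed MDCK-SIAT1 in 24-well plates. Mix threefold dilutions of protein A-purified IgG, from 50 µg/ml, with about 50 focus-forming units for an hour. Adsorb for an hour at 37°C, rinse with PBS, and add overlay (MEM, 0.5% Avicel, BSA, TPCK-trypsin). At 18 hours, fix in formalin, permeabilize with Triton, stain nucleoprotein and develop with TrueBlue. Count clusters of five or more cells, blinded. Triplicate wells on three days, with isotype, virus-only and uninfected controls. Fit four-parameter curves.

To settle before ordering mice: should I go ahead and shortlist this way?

Each focus here records a virion that got into a cell and then spread, so it matters when the antibody is present. Yours is there during preincubation and adsorption, then rinsed away. Stalk antibodies generally allow attachment, but those already bound can travel into the endosome and block fusion, so the assay will detect some real neutralization. They can also inhibit cleavage of new HA and hinder release of progeny, including by obstructing neuraminidase. Those activities require antibody during the following 18 hours, and your overlay contains none. A virion that escapes initially will produce a normal focus, so a useful antibody could look weak or inactive.

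Other concerns seem smaller. Protein A purification removes most nonspecific serum inhibitors, and the isotype control checks for remaining effects. Nucleoprotein staining avoids competition with antibody bound to HA. Trypsin with BSA should support spread in these cells, and the virus-only wells will show whether foci reach five cells in time. With antibody in the overlay, that threshold would register both blocked entry and strongly restricted spread, which suits your purpose.

The cutoff raises a separate problem. Protection by stalk antibodies in mice often depends substantially on Fc receptor engagement, and MDCK cultures contain no effector cells. An antibody that protects mainly this way could give the same flat curve as your isotype control. Repeating the assay would make that result more precise without making it more predictive.

I would make two changes before ordering mice. Keep each antibody in the overlay at its matching dilution, including the isotype control. Then, before dropping any that still exceed 5 µg/ml, test them on H1N1pdm09-infected cells in a mouse Fc receptor reporter assay, using the IgG format you will inject, and retain strong activators. I am fairly confident the current plan risks discarding protective antibodies, although I cannot tell how many of your six would be affected.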